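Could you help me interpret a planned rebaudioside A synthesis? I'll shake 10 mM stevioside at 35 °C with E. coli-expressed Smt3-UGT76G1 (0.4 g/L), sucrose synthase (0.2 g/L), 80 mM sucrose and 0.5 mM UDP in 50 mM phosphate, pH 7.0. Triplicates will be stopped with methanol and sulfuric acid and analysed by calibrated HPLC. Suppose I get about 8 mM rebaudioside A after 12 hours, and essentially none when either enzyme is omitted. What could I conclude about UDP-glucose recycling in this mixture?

My HPLC signal reports rebaudioside A through its retention time and absorbance, so any conclusion about UDP-glucose has to come from stoichiometry. Could something else supply that peak? Stevioside elutes nearby, and the starting material may contain some rebaudioside A. But both omission controls contain the same stevioside and receive the same acid quench, and they show essentially nothing. An enzyme-dependent isomer would have to coelute at millimolar levels, which is unlikely when stevioside to rebaudioside A is the established UGT76G1 reaction.

What would I see without recycling? Each product molecule consumes one UDP-glucose, so a single use of the added UDP would give at most 0.5 mM. Nucleotide carried in with the enzymes would have to supply another 7.5 mM, which is implausible from 0.6 g/L of protein, roughly 10 µM. Direct sugar transfer by a contaminant in either preparation should also appear in one of the omission controls.

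I also wonder whether the Smt3 tag alters folding or substrate access. It might change the rate relative to untagged enzyme, but it cannot supply glucose or evade the nucleotide balance, and the fusion is evidently active.

I would conclude that sucrose synthase is regenerating UDP-glucose from sucrose and the UDP released by UGT76G1. About 8 mM product means 80% conversion and roughly 16 turnovers per added UDP, on average. Any further glucosylation of rebaudioside A would make that an underestimate. This endpoint demonstrates recycling, though it doesn't tell me which enzyme limits the rate.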